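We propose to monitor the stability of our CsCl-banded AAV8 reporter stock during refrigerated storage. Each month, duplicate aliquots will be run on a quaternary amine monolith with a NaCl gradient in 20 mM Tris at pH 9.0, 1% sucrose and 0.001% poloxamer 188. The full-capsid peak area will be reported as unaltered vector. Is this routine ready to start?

The proposal assigns everything under one peak to one species. Anything with similar retention adds to that area, so the expected species is overcounted, however well duplicates agree. Fluorescent DNA labelling has this weakness: dye impurities can migrate with the DNA and be scored as incorporated label.

Here the extra area would come from full capsids that expose the VP1-unique region (VP1u). CsCl does not remove them, and in this buffer they largely overlap the main peak. You would overstate the unaltered fraction and could miss any conversion during storage. Limited evidence suggests that they are also less potent.

Please add 10 mM MgCl₂ to both running buffers before starting. Magnesium governs this separation, and that concentration gives the exposed AAV8 particles a distinct late peak, whereas 2 mM is unverified. Dilute samples without magnesium, inject promptly, and integrate the late peak separately. Do not label it deamidated vector, since its deamidation is only slightly higher. Confirm exposure with a VP1u antibody on intact particles, using capsids heated at 60°C for 15 minutes as the positive control.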